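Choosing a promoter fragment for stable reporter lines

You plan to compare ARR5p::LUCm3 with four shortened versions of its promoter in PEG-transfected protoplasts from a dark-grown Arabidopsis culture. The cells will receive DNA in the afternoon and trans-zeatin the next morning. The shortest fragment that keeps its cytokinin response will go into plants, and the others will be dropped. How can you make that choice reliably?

Likely trouble: This schedule could make you discard a good fragment. After a night's rest, the full-length reporter glows more strongly but loses most of its induction relative to background. With so little response left in the reference, it is hard to tell which deletions matter.

Remedy: Transfect and measure on the same day, accepting a dimmer signal.

1. Transfect in the morning at about 25°C, at least twice independently per condition. Include a positive control co-expressing a type-B response regulator, since the reporter alone responds weakly. Equalize total DNA with empty vector, because extra plasmid reduces output.
2. Complete the washes and rest the cells for 6 hours.
3. Divide each condition into at least four mock and four treatment wells in total, and add D-luciferin to 200 µM.
4. Read every 5 minutes for an hour, checking that paired wells agree.
5. Add trans-zeatin to 1 µM, or mock, and immediately continue reading for up to 10 hours.
6. Find the area under each post-treatment curve (AUC). Report fold induction as AUC(treated)/AUC(mock) and hormone-specific activity as AUC(treated) − AUC(mock).

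Before rejecting a fragment: The overnight loss is known for ARR5p::LUCm3 in one dark-grown culture, and an altered promoter may need a slightly longer rest. Divide one transfected batch among 6-hour, 8-hour and overnight rests, keep the reader settings identical, and judge both measures against replicate noise.

If everything stays flat: Measure native ARR5 by qPCR shortly after treatment. An induced transcript places the fault with the reporter assay, although it does not identify the cause.

Take forward the shortest fragment whose same-day induction clearly exceeds replicate noise.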